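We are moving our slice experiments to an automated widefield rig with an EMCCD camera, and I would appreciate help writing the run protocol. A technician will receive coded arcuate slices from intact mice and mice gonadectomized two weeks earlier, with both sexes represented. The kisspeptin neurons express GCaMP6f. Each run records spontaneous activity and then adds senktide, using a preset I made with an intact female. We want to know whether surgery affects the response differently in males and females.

Running everything on that preset could erase a sex difference by clipping both gonadectomized groups at the same ceiling. In either sex, gonadectomy can make these neurons several times brighter between events, even when they are no more active, and senktide then drives them harder.

First pilot all four groups with senktide. The magnitude of the brightening is uncertain, so you need to see it on this camera. If no preset captures both dim spontaneous events and the brightest peaks, give your technician this rule, which requires no group labels.

1. Lock exposure and all gain settings, including electron multiplication.
2. Raise the light from a low level until the resting histogram matches a common target, initially with its 90th percentile under about 30% of the usable range.
3. Save the measured power with the slice code.
4. Flag any cell with saturated pixels during stimulation.

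After decoding, compare adjusted baselines and bleaching across groups. Divide each rise by its resting fluorescence, but interpret amplitudes carefully, since biologically brighter baselines reduce that ratio.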